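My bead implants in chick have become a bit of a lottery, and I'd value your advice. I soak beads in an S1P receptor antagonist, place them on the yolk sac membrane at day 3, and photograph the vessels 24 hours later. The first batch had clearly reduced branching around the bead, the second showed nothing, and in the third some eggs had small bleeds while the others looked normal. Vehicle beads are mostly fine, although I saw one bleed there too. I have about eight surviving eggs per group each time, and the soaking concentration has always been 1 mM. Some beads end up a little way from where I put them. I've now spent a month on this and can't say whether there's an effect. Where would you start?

I would start with delivery. A bead that drifts doses a different patch from the one you score, and S1P antagonists are often poorly soluble, so the same nominal 1 mM can load very differently between batches. Variation in embryo stage and placement injury come next. The vehicle bleed suggests that at least some bleeding is mechanical.

For the next run, I would make these changes.

- Hold the bead inside a small silicone or plastic ring, between major vessels and at a fixed distance from the embryo. Photograph it at placement and at 24 hours, and decide beforehand how much drift means exclusion.

- Use a fresh drug aliquot and check the soaking drop under the microscope for precipitate. Keep bead type, size, rinsing and soaking time constant, with an hour as a starting point. Lipid-like antagonists often dissolve better with fatty acid-free BSA, which must also go in the vehicle.

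- Match embryos by stage, around HH17 to 18, and randomize them, since day 3 eggs vary considerably.

- Check for bleeding immediately and an hour after placement. Early bleeds suggest injury, whereas later ones concentrated in the drug group could be real, because S1P1 supports the vascular barrier.

- Count branch points blind within a fixed radius, perhaps 1 mm, and compare with the matching area on the opposite side. Score bleeds and deaths separately.

The quickest diagnostic is to compare secured beads with about 10 µL of solution applied directly inside a ring, trying 10 and 100 µM, each with matched vehicle. Include a VEGF receptor inhibitor such as SU5416 as a positive control. If only the liquid works, abandon the beads. If the positive control fails, fix the assay before testing further.

Once delivery is dependable, aim for 12 to 15 survivors per group in three batches. If the positive control works consistently and the antagonist does not, a large branching effect at these doses is unlikely.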